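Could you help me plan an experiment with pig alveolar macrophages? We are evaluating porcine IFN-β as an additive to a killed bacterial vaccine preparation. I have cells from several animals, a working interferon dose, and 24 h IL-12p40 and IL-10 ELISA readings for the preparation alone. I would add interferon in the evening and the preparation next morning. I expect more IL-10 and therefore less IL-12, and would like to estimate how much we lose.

Your overnight interval could change the direction of the effect. In mouse bone marrow-derived macrophages, IFN-β given within about two hours before M. tuberculosis lowers IL-12p40 and TNF-α, but an 8–12 h lead raises them. IL-10 increases in both cases. The evidence is slim and does not cover pig cells or your stimulus, so make timing the main variable.

1. Split each animal's cells among IFN-β additions 12, 8, 4, 2 and 0 h before stimulation. Include your actual overnight interval if it is longer, and give each time a matched vehicle control.
2. Add the vaccine preparation to all wells together and harvest together 24 h later. Either leave interferon in throughout or use one consistent washout procedure, so that early exposure is not confused with continued exposure.
3. Measure p40, IL-10, TNF-α and IL-1β. They need not move together. In the mouse system, IL-1β suppression fades with a long lead without reversing.
4. For each animal and lead, divide the treated concentration by its stimulated vehicle control. Use independent experiments to estimate these ratios and where, if anywhere, they cross one.
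5. Claim a reversal only if simultaneous addition suppresses p40 and pretreatment raises it within the same experiment.
6. Repeat each schedule with an IL-10-blocking antibody validated for pigs and an isotype control. Compare proportional changes, because blockade can raise the baseline.
7. If the cells' own interferon matters to you, test receptor blockade separately. Without added IFN-γ, infected mouse cells lacking the receptor make less p40, so removal is not simply the opposite of addition.

Measure IL-12p70 directly before describing extra p40 as active IL-12. Report every effect with its schedule, and repeat the series if you change the dose. These cultures cannot tell you whether vaccinated pigs would be better protected.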